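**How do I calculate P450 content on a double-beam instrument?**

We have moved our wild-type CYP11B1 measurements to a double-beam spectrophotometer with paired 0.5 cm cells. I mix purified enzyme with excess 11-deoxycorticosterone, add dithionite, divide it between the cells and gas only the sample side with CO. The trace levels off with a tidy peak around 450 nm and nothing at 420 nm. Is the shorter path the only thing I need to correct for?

Correcting only for path length would give you too low a concentration. Dithionite leaves some CYP11B1 ferric even when substrate is saturating. That portion cannot bind CO, and because it sits in both beams, it cancels out. The complex that does form is also unstable, so your tidy plateau proves little.

Change both the additive and the reference cell.

1. Dilute the enzyme to roughly 1 µM in room-temperature 50 mM potassium phosphate, pH 7.4, containing 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Put matched enzyme-free buffer in the reference beam, and save an absolute spectrum after each addition. Expect a starting peak around 417.5 nm. One at 392 nm suggests that something is already bound.
2. **Omit the steroid and add 5 mM Cymal-5.** This detergent makes the heme high spin and allows complete conversion.
3. Add a few grains of fresh dithionite, save the reduced spectrum, and bubble CO gently in a fume hood.
4. Scan until the 448 nm band stops rising. A remaining 392 nm band signals unreduced enzyme, while a 420 nm bump suggests inactive P420.
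5. Once conversion is complete, subtract the reduced spectrum. For your cells, stock concentration in µM is (ΔA450 − ΔA490) × dilution / (0.091 × 0.5).
6. Cross-check with a fresh, unreduced aliquot containing 400 µM 11-deoxycorticosterone from concentrated DMSO stock. Its peak should move to about 392 nm and stay unchanged with more steroid. If a low-spin shoulder persists, look for imidazole carryover. Calculate A393 × dilution / (0.096 × 0.5).

If ferric enzyme remains or P420 grows, regard the CO result as a minimum and report the 393 nm estimate. That estimate uses a generic P450 coefficient and can count inactive heme, so it needs pure protein and a clean shift. Evidence for Cymal-5 beyond wild type is thin, so inspect each variant's spectra. Exclude it from activity assays, where it may bind like substrate.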